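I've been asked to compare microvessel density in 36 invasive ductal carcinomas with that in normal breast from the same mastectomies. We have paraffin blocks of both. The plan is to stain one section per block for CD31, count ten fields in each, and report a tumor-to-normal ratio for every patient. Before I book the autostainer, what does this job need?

The denominator needs attention first. Normal lobular capillaries can stain for CD36 with no detectable CD31, while invasive carcinoma vessels carry CD31 and mostly lack CD36. I could lose vessels from just the normal side and inflate every ratio. My bet is that CD31 is often there, too faint for the stain.

Labs get different results, so I'll co-stain three pairs for CD36, laminin and CD31, running CD31 under routine and more sensitive conditions and sampling inside lobules. Adipocytes get excluded by shape. A CD36-only structure qualifies if it has a laminin sheath plus a lumen, single-file red cells or continuity with a CD31-positive vessel. Pericytes might contribute some signal, so I'll count whole vessels, once each.

For each tissue, m is CD36-only vessels divided by all vessels. Provided the two markers catch everything, CD31 inflates my ratio by (1 − m in tumor) / (1 − m in normal).

If either CD31 protocol finds nearly all validated capillaries, I'll use it for all 36 pairs. Otherwise, my first try will be counting vessels with either marker.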